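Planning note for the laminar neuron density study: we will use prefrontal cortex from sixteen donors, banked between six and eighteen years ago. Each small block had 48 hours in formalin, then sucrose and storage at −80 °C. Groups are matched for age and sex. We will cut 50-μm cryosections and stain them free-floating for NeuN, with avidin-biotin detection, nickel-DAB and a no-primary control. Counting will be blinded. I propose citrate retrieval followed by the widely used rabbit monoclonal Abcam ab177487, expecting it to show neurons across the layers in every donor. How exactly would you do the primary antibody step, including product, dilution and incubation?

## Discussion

What usually makes NeuN fail in banked human cortex? Months or years in formalin are a major cause in some reports, though findings differ between labs. Does that apply here? No, these blocks were fixed for only 48 hours. Their years in storage were spent at −80 °C, where further crosslinking should be negligible. Sucrose limits freezing damage, and citrate retrieval should handle the modest masking.

Is the antibody suited to this tissue? It recognises human NeuN and is routinely used after formalin and heat retrieval. The classic NeuN-negative neurons, such as Purkinje and mitral cells, lie elsewhere. Layer I will look sparse, as it should. Postmortem delay may alter intensity between donors, but counting tolerates moderate variation, and nickel-DAB is sensitive.

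Will it reach the middle of a 50-μm section? With detergent, access from both faces and a long incubation, I expect so. Could endogenous biotin or peroxidase mimic staining? The no-primary control would show that. I find no good reason to change products. I am fairly confident of staining across the layers in all donors, though the best dilution depends on the lot.

I would proceed with Abcam ab177487, clone EPR12763. Retrieve in 10 mM citrate, pH 6, at 80 °C for 30 minutes, then cool and rinse. Quench peroxidase as usual. Block for one hour in PBS with 5% normal goat serum and 0.3% Triton X-100. Dilute the primary 1:2,000 in PBS with 2% goat serum and 0.3% Triton. Confirm that starting value once on spare sections against 1:1,000 and 1:4,000, choosing clean staining through the full depth.

Incubate freely floating sections for 48 hours at 4 °C with gentle rocking, using the same lot and dilution for all sixteen donors. Wash three times for ten minutes, then continue with biotinylated goat anti-rabbit secondary and your planned detection.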